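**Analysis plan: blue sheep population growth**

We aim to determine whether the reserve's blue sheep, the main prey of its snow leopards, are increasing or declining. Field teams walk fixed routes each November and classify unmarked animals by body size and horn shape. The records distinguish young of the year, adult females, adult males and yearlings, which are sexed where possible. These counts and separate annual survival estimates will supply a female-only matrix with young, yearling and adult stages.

**Rationale.** We will not use young per recorded adult female. Yearlings of either sex can be entered as adult females, and having a yearling category does not reveal how many were. That ratio, applied only to breeders, would understate recruitment by a different amount each year. We will instead pool the confusable classes and reconstruct the same pool in the matrix.

**Screening.** Where route coverage is comparable, we will compare female yearlings with half the previous November's young multiplied by their survival. Frequent zeros or deficits will be treated as indirect evidence of misclassification, whose local extent is unknown. An even yearling sex ratio will not count as evidence of accuracy.

**Annual ratio.** We will compute R = young / (adult females + female, male and unsexed yearlings). Moving animals among these classes leaves R unchanged.

**Recruitment.** Female young will equal 0.5 × R × (A + 2Y), where A and Y are modeled adult and yearling females in the same November, and 0.5 is the female share of young. Counting Y twice restores the yearling males. Without it, pooling would leave recruitment too low.

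**Matrix entries.** Writing S0, S1 and S2 for young, yearling and adult survival, the first row will be [2 × 0.5 × R × S0, 0.5 × R × S1, 0.5 × R × S2], with R taken from the end of the time step. The doubled entry belongs to the young, which enter that survey's denominator as nonbreeding yearlings.

**Verification.** A hypothetical herd with 210 adult females, 20 yearlings of each sex and 100 young has R = 0.40. Our code must return 50 female young from it.

**Limits.** We assume teams encounter male and female yearlings equally. Should independent data indicate m yearling males per yearling female, we will replace 2 with 1 + m. Overlooked young will still bias recruitment downward.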